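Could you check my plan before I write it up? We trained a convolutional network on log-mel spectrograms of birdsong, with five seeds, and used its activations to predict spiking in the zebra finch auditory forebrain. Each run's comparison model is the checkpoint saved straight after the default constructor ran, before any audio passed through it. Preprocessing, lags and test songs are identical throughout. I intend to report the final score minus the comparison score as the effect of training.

A hasty verdict that your difference is inflated by a damaged control would be wrong. That problem arises when the control is made by permuting trained weights. Those weights are typically larger than initial ones, and rearranging them can lose stimulus information, so the subtraction credits training with a loss that the analyst introduced.

Your comparison checkpoints were saved directly after construction. They contain default initial weights and no learned normalization statistics, which makes them exactly the untrained networks your question requires. Go ahead with the subtraction.

For each seed, score the final and starting checkpoints on the same held-out songs and take the difference. Report the mean and the spread across seeds. As usual, show a strong spectrogram baseline beside it, choosing between log-mel, cochleagram and any other candidates on validation data. The fit to your own log-mel input also gives the routine check, since early layers of the starting checkpoints should score near it. You have no need to build another control or apply a correction.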